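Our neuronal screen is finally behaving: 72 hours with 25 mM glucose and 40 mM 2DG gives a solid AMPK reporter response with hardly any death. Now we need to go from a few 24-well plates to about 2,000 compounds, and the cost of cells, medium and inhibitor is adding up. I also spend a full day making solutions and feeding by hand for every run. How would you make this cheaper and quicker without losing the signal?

I'd move to 384-well plates and keep 25 mM glucose with 40 mM 2DG. Eight plates need only about 1 g of 2DG, so save on volume. Although the sugars compete, diluting both at the same ratio can kill more neurons despite using less inhibitor, possibly because too little glucose gets through. Even a glucose level tolerated alone can become inadequate with 2DG.

Run one pilot in the new format, reading the reporter and viability at 24, 48 and 72 hours. Include matched glucose-only and mannitol controls, plus a direct AMPK activator such as MK-8722. Check spent medium, because glucose use depends on cell density and volume. If death rises, try more glucose. Choose the shortest exposure with a Z′ around 0.5 or better and no excess death, keeping 72 hours if the earlier readings fall short.

Start with 8,000 to 12,000 neurons in 50 µL on precoated plates. With controls and buffer-filled edge wells, 2,000 compounds need about eight plates per replicate. If neurons attach unevenly, fall back on 96-well half-area plates.

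Freeze single-use aliquots of filtered 1 M 2DG, prepare one batch of medium per run, and dose once without refeeding if the pilot supports it. Borrow a bulk dispenser and have the library supplied as assay-ready aliquots, keeping DMSO at about 0.1%.

Screen once at 10 µM with a viability readout in the same wells, then confirm hits by dose response under your original conditions and by phospho-ACC staining.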